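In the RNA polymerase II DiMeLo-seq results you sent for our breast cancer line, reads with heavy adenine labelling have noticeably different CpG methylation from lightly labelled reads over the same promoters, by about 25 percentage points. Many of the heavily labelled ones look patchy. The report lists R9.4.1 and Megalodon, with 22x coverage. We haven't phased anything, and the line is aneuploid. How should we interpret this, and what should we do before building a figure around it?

Treat the difference as provisional, because my first suspicion is a calling artefact. An R9 pore senses about five bases at once, so nearby 6mA shifts the CpG signal. Megalodon's all-context model, which this run probably used, reports both marks but loses much of its CpG accuracy where they occur together. That would fit the patchiness. Real biology is also plausible, since Pol II favours accessible, unmethylated promoter copies. Direction helps: higher CpG methylation on heavily labelled reads is particularly suspicious, while lower methylation fits either explanation.

First, confirm the model and re-call CpGs from the raw signal with Nanopolish or nanoHiMe, whose hidden Markov models stay accurate near 6mA. Discard calls with log-likelihood ratios between -1.5 and 1.5. Call 6mA separately in roughly 50 bp windows, using nanoHiMe or averaged Megalodon probabilities, and join by read ID and position. If the gap disappears on the same reads and sites, it came from the caller.

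Also plot the difference between read groups against each CpG's distance from the nearest called 6mA, comparing the same sites in both groups. Then mask CpGs within about 10 bases of 6mA, removing those positions from both groups. A gap that collapses suggests interference, whereas one extending across unlabelled stretches suggests biology. Check that the groups have similar read quality and strand balance.

The decisive control is purified DNA from your line, treated with free Hia5 with and without SAM. The CpG methylation is identical, so any shift is technical. Aim for a labelling density like that of your heavy reads. Amplified DNA treated with Hia5, with and without M.SssI, will give false positive and false negative rates.

If the gap survives, phase the reads and check copy number and loss of heterozygosity. A difference between haplotypes suggests allele-specific regulation, while one within a haplotype could reflect cell states, subclones or duplicated copies. Diploid phasing cannot separate those copies. At 22x you have only about ten reads per group, so 25 points is two or three reads at any one promoter. Calculate differences within promoters, then pool them and bootstrap by promoter.

For the figure, use the new CpG calls and show that pooled estimate before and after masking, with the control alongside. If it remains ambiguous, Pol II CUT&RUN followed by EM-seq tests the association without relying on nanopore calls.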